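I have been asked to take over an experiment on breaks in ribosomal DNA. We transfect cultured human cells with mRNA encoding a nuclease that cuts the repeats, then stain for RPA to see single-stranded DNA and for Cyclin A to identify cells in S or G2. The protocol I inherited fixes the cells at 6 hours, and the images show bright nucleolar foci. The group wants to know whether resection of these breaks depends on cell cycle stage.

My first decision is when to fix, because that can change the answer. With I-PpoI mRNA, substantial nucleolar RPA is largely confined to S/G2 for the first 2 hours. G1 cells start acquiring it at around 4 hours, so by 6 hours the groups can look alike. The enzyme may keep recutting repaired sites until even G1 cells resect them. More replicates at 6 hours would carry the same bias.

Here is what I will do.

1. I will fix at 0, 1, 2, 4 and 6 hours after adding mRNA. If I can afford only one sample, it will be at 2 hours, when most nucleoli already have caps.
2. I will check for comparable early cutting in Cyclin A-positive and Cyclin A-negative cells with γH2AX and, ideally, nuclease staining. An uncut cell would lack RPA too.
3. I will count foci within nucleoli and around their edges, since RPA can precede caps. A cap alone will not count as resection.
4. I will set the positivity threshold from cells given catalytically inactive nuclease.
5. For each group and time, I will divide RPA-positive damaged cells by all damaged cells and plot the two curves.
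6. I will make my main comparison at the earliest time when both groups are clearly damaged and S/G2 RPA exceeds background. The expected timings rest on limited evidence from human lines, and ours may differ.
7. I will confirm that CtIP depletion or MRE11 inhibition lowers the signal and that RPA2 Ser4/Ser8 phosphorylation accompanies it.

If the curves separate and later meet, I will report that prompt resection depends on stage and that G1 resection emerges after prolonged nuclease exposure. Persistent breaks will remain a proposed explanation, since intrinsically slow G1 resection could give the same curves.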